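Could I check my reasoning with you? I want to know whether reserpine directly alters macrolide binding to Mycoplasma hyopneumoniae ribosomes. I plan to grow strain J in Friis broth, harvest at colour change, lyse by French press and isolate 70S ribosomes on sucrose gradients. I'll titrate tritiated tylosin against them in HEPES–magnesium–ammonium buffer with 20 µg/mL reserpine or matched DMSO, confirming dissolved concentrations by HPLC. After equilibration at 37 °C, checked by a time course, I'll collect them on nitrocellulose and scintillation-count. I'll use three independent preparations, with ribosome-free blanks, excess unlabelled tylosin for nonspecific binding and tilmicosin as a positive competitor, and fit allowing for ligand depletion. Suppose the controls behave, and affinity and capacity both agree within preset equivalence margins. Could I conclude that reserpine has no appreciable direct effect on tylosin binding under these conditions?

An unchanged binding curve is informative only if reserpine was available to act and the retained counts represent ribosome-bound tylosin. Reserpine is poorly soluble and can adsorb to plastic or degrade, so a nominal 20 µg/mL, about 33 µM, might overstate exposure. Confirming the dissolved concentration by HPLC addresses this, while matched DMSO accounts for the solvent.

Tylosin could also end up somewhere other than its ribosomal site, including the filter or material carried over from the serum-rich broth. Gradient purification removes most such material, ribosome-free blanks measure filter retention, and excess unlabelled tylosin defines nonspecific binding. Displacement by tilmicosin then shows that the assay can detect competition at the macrolide site. Reserpine's activity against efflux pumps is not a confounder, because purified ribosomes have no compartment from which drug could be pumped.

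Some ribosomes may pass through the filter, and some complexes may dissociate during washing. Tylosin generally leaves its site slowly relative to filtration, however, and a constant fractional loss would lower capacity equally in both arms. To conceal a real effect, a reserpine-dependent change in recovery or counting efficiency would have to cancel it across the titration in three preparations, which is unlikely.

Tight binding presents another risk, since ribosomes can remove much of the free ligand and make different affinities look alike. The fit allows for depletion, and a titration too concentrated to define affinity should produce wide intervals that fail the equivalence test. The time course likewise guards against reading a slowly forming complex too early.

Given the stated outcomes, the risk of a concealed effect is low, and the work should go ahead as planned. It would be reasonable to conclude, with good confidence, that reserpine at this concentration has no direct effect larger than the preset margins on equilibrium tylosin binding to isolated strain J ribosomes in this buffer. That conclusion leaves other macrolides and effects in intact cells open.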